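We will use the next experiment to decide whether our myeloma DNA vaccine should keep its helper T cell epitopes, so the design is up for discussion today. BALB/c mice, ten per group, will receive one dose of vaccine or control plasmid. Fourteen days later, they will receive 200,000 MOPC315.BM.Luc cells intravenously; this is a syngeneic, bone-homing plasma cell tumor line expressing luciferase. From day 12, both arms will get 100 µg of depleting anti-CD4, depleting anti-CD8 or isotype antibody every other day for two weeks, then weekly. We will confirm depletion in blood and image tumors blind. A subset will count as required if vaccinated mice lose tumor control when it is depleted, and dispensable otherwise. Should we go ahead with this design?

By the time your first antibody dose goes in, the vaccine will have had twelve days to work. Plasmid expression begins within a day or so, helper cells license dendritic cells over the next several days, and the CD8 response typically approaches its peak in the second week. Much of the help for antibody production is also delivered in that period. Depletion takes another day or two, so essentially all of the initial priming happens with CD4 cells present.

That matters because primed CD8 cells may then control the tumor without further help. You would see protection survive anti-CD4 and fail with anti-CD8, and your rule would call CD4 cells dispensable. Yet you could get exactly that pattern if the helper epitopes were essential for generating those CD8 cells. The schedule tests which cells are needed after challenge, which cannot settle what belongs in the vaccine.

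Can it settle even that narrower question? Dosing continues while the tumor grows, so your rule assumes that the antibody affects only the host. Anything that slowed the tumor in depleted mice could offset lost immunity and look like continued protection.

Lineage would suggest that a plasma cell tumor is safe from anti-CD4, and the exception is something only an experiment could have revealed. MOPC315 appears to express CD4, and anti-CD4 can reduce its growth. The evidence is thin, and removal of regulatory T cells could also explain the slowing. Neither isotype controls nor blood counts exclude direct action, but staining the tumor would show whether it is possible.

I would revise the experiment so that the epitope decision rests on matched vaccines with and without those epitopes in undepleted mice. Before including depletion arms, stain your challenge stock with both depleting clones, using splenocytes as a positive control, and omit any arm whose antibody binds it. I am confident the present rule is unsafe, though unsure how large any direct effect is.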